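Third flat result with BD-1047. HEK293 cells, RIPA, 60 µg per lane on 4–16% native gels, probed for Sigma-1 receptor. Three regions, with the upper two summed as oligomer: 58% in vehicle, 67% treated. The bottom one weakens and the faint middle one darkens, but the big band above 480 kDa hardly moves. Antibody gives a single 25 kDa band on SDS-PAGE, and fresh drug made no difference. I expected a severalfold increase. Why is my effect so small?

The big band above 480 kDa is probably background, and counting it as oligomer is hiding your effect. Heavily loaded RIPA lysate can give a strong top band even without Sigma-1 receptor present. A clean SDS blot doesn't rule this out, because native gels present different epitopes and complexes. The bottom band weakening as the middle darkens is the direction expected for an antagonist, so you may already have a real effect.

Reanalyse your three experiments first, using unsaturated exposures. Provisionally treat the middle as oligomer and the bottom as protomer (possibly including dimers), calculate middle/(middle + bottom) within each lane, and compare with the matched vehicle. For illustration, if the top band holds steady at 50% of the lane, your oligomer fraction has gone from 16% to 34%. Since you chose this measure after seeing the data, confirm it in new experiments and report all three regions.

Background can differ between antibodies and cell lines, so next run knockout or strong knockdown lysate beside wild type on the native gel, with and without BD-1047. Count only regions that disappear with the receptor. Compare 25 and 60 µg too. Lighter loading reduces the top background but may lose your faint oligomers, and fading alone doesn't prove a band non-specific.

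If the top band does prove specific, it may be aggregated or poorly solubilised receptor. Split one batch of treated and vehicle cells between RIPA, 1% digitonin and 1% DDM, keeping protein near 1 to 2 mg/mL. Extract for 30 minutes on ice, clear at 20,000 g for 30 minutes at 4 °C, and load 5, 10 and 20 µg. Keep BD-1047 in the treated samples' lysis buffer, since it can dissociate during extraction. If the top band's share falls with milder detergent, lower loading or a 100,000 g spin, it was probably a preparation artefact. A specific band that survives all this may be a stable pool that doesn't respond to the drug.

Once the conditions are settled, try 0.1, 1 and 10 µM BD-1047 on intact cells for three hours, with haloperidol as a comparator. Should the shift remain small, crosslinking in intact cells or BRET would show whether extraction is hiding a larger change, since RIPA can disrupt native complexes.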